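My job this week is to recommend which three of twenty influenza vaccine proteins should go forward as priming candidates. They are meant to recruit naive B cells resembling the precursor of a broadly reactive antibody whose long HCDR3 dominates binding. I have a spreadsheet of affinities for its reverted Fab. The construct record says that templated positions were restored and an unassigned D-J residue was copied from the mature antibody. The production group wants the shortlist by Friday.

The shortlist is only useful if this Fab resembles cells that recipients commonly have. That copied residue may support binding that their precursors cannot manage, making weak candidates look adequate. A better lineage tree would only recover one donor's event. Nor can I assume the D-encoded residue, since trimming, added nucleotides and the J segment can make a third choice more common. I need to settle the construct before ranking anything.

1. I will gather deep heavy-chain repertoires from several unexposed donors. For influenza, cord blood is a sensible source. Long-loop precursors can fall below one in a million sequences, so a small dataset may contain none.
2. I will verify that the clearly templated D and J residues really were reverted.
3. I will write an amino acid pattern spanning the D motif through the J-encoded end of HCDR3. It will keep the spacing, anchor the end and accept anything at the unassigned site. Mutated D positions may be germline or mature.
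4. I will search loops of our antibody's length without constraining the V-D junction, then include other long loops if necessary.
5. I will count each clonotype once per donor and tally all twenty residues. Frequency is the residue's count divided by all matches.
6. I will adopt the most frequent one, even if I expect it to spoil our best affinities. It must recur in independent clonotypes and donors and stay ahead when each donor is excluded. Otherwise, or if counts are low or close, I will call the choice uncertain.

If the existing residue wins, the spreadsheet stands. If another wins, we remake the Fab and remeasure before committing production, and Friday's list is provisional.

This approach has little direct evidence behind it and no demonstrated benefit for human priming. One Fab also misses junctional diversity and may retain other mature residues, so I will ask for finalists to be tested against a range of natural junctions.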